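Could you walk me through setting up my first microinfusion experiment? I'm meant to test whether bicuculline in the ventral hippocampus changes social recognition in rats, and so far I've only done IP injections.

Start with a pilot of three or four rats to establish placement and a dose that doesn't cause seizures. Published subconvulsive doses of GABA-A antagonists may still cause seizure signs at this site, though this varies between labs, so check in your own animals. Arrange protocol approval and supervised surgical training first.

1. Implant bilateral 26 gauge guides under isoflurane with analgesia. Aim the injector tips roughly 5.5 mm behind bregma, 5 mm lateral and 7 to 7.5 mm below the skull, checking against your atlas.
2. Allow a week of recovery, then practise gentle restraint and mock infusions.
3. Dissolve bicuculline methiodide in sterile saline, since the free base dissolves poorly. Start around 10 to 25 ng per side. Watch every rat from infusion through testing, and stop and lower the dose if you see twitching, wet dog shakes or wild running.
4. Infuse 0.5 µl per side over two minutes through 33 gauge injectors, then wait one minute before withdrawing. Watching a small bubble move in the tubing confirms flow.
5. Ten minutes later, present a juvenile for five minutes. After 30 minutes, present it alongside a new one. To isolate consolidation, infuse after the first encounter instead.
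6. Score sniffing blind, including total investigation, since less sniffing in the first encounter can mimic a memory deficit. Verify placements histologically.

For the main study, plan on 12 to 16 rats, counterbalancing saline and drug at least 48 hours apart with fresh juveniles. Confirm that controls prefer the stranger first. Bicuculline methiodide also blocks SK channels, so choose gabazine if GABA-A specificity is essential.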